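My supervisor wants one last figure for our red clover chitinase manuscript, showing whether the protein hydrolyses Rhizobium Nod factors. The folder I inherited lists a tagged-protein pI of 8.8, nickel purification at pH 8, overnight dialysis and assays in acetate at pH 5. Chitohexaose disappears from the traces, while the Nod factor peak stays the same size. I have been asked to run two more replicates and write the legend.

What catches my eye is a basic protein purified within one unit of its pI and then tested only in acid. Either might conceal activity on Nod factors, and vanishing chitohexaose doesn't exclude that. More replicates could simply reproduce a false negative.

I need a new batch with three things altered at once, as it isn't known which one counts. First, extraction and elution move to pH 7.5. Second, the moment protein leaves the resin, I add a matching volume of glycerol and neutralise to 7.0 with pH 4.0 acetate from a 500 mM stock. Third, it goes fresh into pH 7.0 phosphate. A large dilution deals with the imidazole, so the night in dialysis tubing can go.

My starting point is 0.25 µg/mL protein on 60 µM Nod factor, at 37 °C for 12 hours. I'll look for acylated fragments absent from an empty-vector reaction and verify them by mass spectrometry.

Evidence for this fix is narrow, and clover may differ. Before writing "no detectable cleavage", I'll vary assay pH, increase enzyme while controlling for imidazole, and test another Nod factor structure.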